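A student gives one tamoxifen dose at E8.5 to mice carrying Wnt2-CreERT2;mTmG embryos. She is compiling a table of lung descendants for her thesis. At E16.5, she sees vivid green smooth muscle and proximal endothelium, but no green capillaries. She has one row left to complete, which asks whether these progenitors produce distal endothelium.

**What should she do first?** She should compare R26R-EYFP and mTmG littermates, measuring labeled cells per live cell and searching anti-GFP-stained sections for labeled capillaries.

**Why try a dimmer reporter?** Brightness does not predict recombination. Although both reporters occupy Rosa26, EYFP can label over ten times more cells after one pulse with this driver.

**Doesn't the vivid smooth muscle validate her negative?** It does not, because an inefficient reporter can reveal one fate and miss another. These progenitors do produce capillary endothelium. Her present images justify only the entry "not detected, but not excluded."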